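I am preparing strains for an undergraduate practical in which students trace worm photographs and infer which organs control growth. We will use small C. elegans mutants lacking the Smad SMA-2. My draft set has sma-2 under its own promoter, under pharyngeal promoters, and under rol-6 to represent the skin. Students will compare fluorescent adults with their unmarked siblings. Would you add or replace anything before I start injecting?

An unchanged body length can reflect the promoter even when the tissue is right. Collagen drivers such as rol-6 and dpy-7 work in skin but may not rescue Smad mutants unaided, so students could wrongly rule skin out. Make elt-3::sma-2 your main skin strain. Add another strain carrying both the rol-6 and pharyngeal constructs, and have students compare its gain over siblings with that from pharynx alone. Any clear extra growth points to a skin contribution. Pilot everything before term, since published outcomes are mixed and sma-2 may behave differently.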